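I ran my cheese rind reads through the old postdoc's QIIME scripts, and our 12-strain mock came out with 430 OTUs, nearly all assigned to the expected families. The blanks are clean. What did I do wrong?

Probably nothing. QIIME 1's default clustering method, uclust, commonly turns a small mock into hundreds of OTUs because erroneous and chimeric reads form their own clusters. Clean blanks and the expected families fit that explanation.

Check whether the scripts use uclust, then look for three things that make it worse:

- Weak quality filtering and retained singletons are likeliest. Suspect these if a dozen or so OTUs hold most reads and the rest have only a handful each.
- Chimera removal may be missing, since it was a separate step, or may have missed chimeras with similar or multiple parents. Run a VSEARCH chimera check and see how many OTUs it flags.
- Leftover primers or uneven read lengths can split one organism into several OTUs. Inspect the read ends and remove primers with Cutadapt.

Even with these fixed, uclust can leave a mock several-fold too rich. I would rerun the raw, demultiplexed reads through DADA2 in QIIME 2, removing primers first and leaving at least 20 bases of overlap after truncation. Expect roughly 12 to 30 variants, since some strains carry differing 16S copies. If you need 97% OTUs, cluster those variants afterwards, or use UPARSE or mothur. Should abundant extras remain, compare them with the mock's reference sequences and your rind samples to check for carryover.

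Process the rinds the same way, because their richness will be inflated too. Just don't tighten the filters until you get exactly 12, since abundant mock strains survive cutoffs that can remove real, rare rind organisms. Start with a mild filter and check what it removes from the rinds.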